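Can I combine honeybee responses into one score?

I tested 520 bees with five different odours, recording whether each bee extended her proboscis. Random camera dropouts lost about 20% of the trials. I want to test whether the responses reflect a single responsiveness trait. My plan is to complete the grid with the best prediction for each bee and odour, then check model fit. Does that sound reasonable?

Leave the lost trials empty and fit a Rasch model by marginal maximum likelihood. Best guesses turn "probably responds" into "always responds". That distortion survives refitting, so the Q1 fit test may reject a correct model much of the time, however random your dropouts were.

Should you need replacements, randomly assign a response with probability 1/(1 + exp(δ − θ)), where δ is odour difficulty and θ is responsiveness, only for bees with at least three recorded trials. Either route keeps false alarms far closer to your chosen level.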